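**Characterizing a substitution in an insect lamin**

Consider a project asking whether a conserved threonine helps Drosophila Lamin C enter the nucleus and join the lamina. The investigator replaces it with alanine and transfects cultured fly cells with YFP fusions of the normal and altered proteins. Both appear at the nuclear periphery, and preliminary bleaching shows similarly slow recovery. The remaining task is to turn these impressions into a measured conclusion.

The identity of the lamin determines the controls. When a lamin carries a farnesyl group, that lipid can hold a faulty protein still at the envelope, and a negative result needs retesting with farnesylation prevented. Fly Lamin C, unlike the fly's B-type lamin, lacks the CaaX motif required for this modification. There is no anchor to remove, and the ordinary comparison of mutant with wild type is appropriate.

Begin by expressing the two fusions side by side in one cell line, with YFP alone in a third dish to show how a freely moving protein behaves. Choose cells of comparable brightness. Examine roughly 200 per construct after 24 hours and again after 48, since slow nuclear entry may be apparent only early. Record a cell as nuclear if the nucleus holds at least 75% of the fluorescence, as cytoplasmic if the cytoplasm does, and as mixed in all other cases.

Next, bleach circular spots at the periphery, in the nuclear interior and, where signal permits, in the cytoplasm. Compare each location only with its counterpart. The share of molecules free to move is (plateau − postbleach)/(prebleach − postbleach). For a spot of radius w that reaches half its recovery in time t, w²/(4t) approximates the diffusion coefficient. A flat trace provides no usable half-time.

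Then examine polymerization outside the cell, where resident lamins cannot assist the altered protein. Leave each purified lamin for one hour in physiological buffer at 0.1 mg/ml, including a mutant known not to polymerize. Spin for 20 minutes at 12,000 g and measure the proportion remaining in the supernatant. Bear in mind that aggregates sediment as well as filaments.

If the alanine mutant tracks wild type in these measurements, conclude that the substitution has no detectable effect on nuclear accumulation or assembly under these conditions. No second set of constructs is needed.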